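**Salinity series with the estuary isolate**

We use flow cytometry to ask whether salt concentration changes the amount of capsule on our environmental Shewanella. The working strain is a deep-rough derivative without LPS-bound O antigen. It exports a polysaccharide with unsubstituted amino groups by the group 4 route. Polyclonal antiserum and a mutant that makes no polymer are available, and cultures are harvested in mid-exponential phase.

1. **Put cells into fixative before they meet any wash buffer.** Spin once, softly, and suspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin. Unanchored capsule probably slips off live cells, giving low, erratic readings that could pass for a salt effect. Fixation after labeling cannot recover it.
2. Rotate overnight at room temperature without Tris, glycine or BSA, which use up formaldehyde. The polymer's own amines probably form the links that retain it, and antiserum can still recognize it afterward.
3. Wash to remove fixative, then give one cold hour each of titrated antiserum and secondary antibody, washing after each to lower background.
4. Stabilize the label in 4% formalin in PBS for 20 minutes on ice. Acquire, and deduct the secondary-only mean before comparing salinities.
5. On first use, process live halves of several cultures too, because this approach rests on one polymer. Keep it if staining is brighter and more repeatable while the mutant and preimmune serum remain blank. If staining weakens, fix more briefly to spare epitopes.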